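A linker with three carbons between its two amines can curl into a six-membered ring. That is probably why adding too much of it lowers an acetoacetate plastic's softening temperature: attachment sites get used up without any chains being joined.

Gourd seeds show a similar peak. Soak them in bacteria carrying a silencing vector, and a modest density silences the largest share of seedlings, while a heavy one silences far fewer, possibly by provoking defences. In each case, more supplied means less achieved.

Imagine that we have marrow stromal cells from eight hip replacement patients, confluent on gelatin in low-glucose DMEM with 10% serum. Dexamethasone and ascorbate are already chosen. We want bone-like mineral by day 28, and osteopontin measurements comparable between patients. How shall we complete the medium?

We have an input to set, and an oversupply can divert or inhibit a process. Our equivalent of linker or bacteria is phosphate. Too much can give precipitate and depress osteopontin, so we would overrate the mineral and underrate the cells.

You also need a fact that no analogy supplies: conventional β-glycerophosphate delivers a dose that changes with patient, culture age and feeding. So add sodium phosphate directly, 3 mM at pH 7.4. Results vary between groups, so confirm steady levels in spent medium. Then assay acid-extracted calcium and phosphate colorimetrically. Bone's molar ratio is 1.63, and a much lower value warns of precipitation that infrared can miss.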